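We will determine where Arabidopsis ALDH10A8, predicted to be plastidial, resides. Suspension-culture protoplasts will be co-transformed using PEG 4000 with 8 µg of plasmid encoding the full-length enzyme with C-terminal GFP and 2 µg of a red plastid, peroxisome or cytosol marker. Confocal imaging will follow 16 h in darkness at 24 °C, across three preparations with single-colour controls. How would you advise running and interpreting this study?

The first thing I would check is what GFP does to targeting. Plastid import normally depends on an N-terminal sequence, which your fusion leaves free. The tag would hide a C-terminal peroxisomal signal, but nothing in your prediction points to one, so this orientation is appropriate.

Wall digestion, PEG and darkness stress protoplasts, and strong expression can leave some protein unimported. To mislead you, these would have to block most import, which is unlikely overnight and should show in your plastid marker. Non-green plastids still import proteins, so darkness is no obstacle. Any chlorophyll could contribute red fluorescence, but suspension cells usually have little, and your GFP-only control will reveal it.

I would run the study as planned. Keep the native N-terminus intact, scan the channels sequentially with the red window below chlorophyll emission, and score intact, moderately expressing cells. Identify plastids by the marker, since they may be small and colourless. Consistent overlap with it, distinct from the peroxisomal pattern, supports plastid localisation, even with a faint cytosolic haze in bright cells. If the signal is mainly cytosolic while the plastid marker imports normally, check by anti-GFP blot that the fusion is intact before reporting that location.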